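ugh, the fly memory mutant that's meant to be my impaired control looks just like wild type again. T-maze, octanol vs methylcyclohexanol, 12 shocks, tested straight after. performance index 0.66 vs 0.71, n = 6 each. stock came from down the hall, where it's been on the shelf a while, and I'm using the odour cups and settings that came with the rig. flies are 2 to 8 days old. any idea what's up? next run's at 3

I'd suspect the stock first. Memory mutants left on the shelf can pick up modifiers or get contaminated, and 0.71 in wild type says the rig is basically fine. Before 3, check for the expected markers and stray balancers, and ask which allele it is and whether it's impaired immediately. Some, like radish and amnesiac, learn fairly well and mostly fall behind later, whereas rutabaga and dunce should already look poor.

The other good candidate is a ceiling, since 12 shocks is saturating training and can hide a mild defect. At 3, run both genotypes with 12 shocks and with just two or three, shortening the odour exposure to match. Alternate genotypes, keep both reciprocal odour pairings and use flies of similar age, ideally 3 to 5 days. If a gap opens with weak training, use that and build to about eight per group. If it's a later-memory mutant, test at three hours instead.

With spare flies, check that naive ones split about evenly between the odours, and refill the cups with fresh dilutions, since inherited concentrations may not suit your flies.

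If there's still no gap, verify the mutation by PCR or sequencing and outcross to your wild type for five or six generations. I'd request a fresh, verified rutabaga stock today anyway, as that's probably quicker.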